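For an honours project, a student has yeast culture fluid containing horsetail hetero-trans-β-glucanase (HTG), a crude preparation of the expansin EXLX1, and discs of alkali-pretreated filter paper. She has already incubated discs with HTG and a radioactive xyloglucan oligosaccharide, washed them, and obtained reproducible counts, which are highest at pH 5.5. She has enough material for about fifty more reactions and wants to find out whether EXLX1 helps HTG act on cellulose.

Counts arise when HTG cuts an accessible cellulose chain and joins it to the labelled acceptor. They therefore reflect both catalysis and access, which may respond differently to pH.

**1. Why would testing only at pH 5.5 be a mistake?**

EXLX1's contribution can be negligible at HTG's optimum, although strong near 4.5 and moderate around 6–6.8. She could wrongly dismiss the expansin. HTG might loosen cellulose for itself at its optimum, but that explanation is untested.

**2. How should she spend her reactions?**

After checking that incorporation is linear at each pH, she should run triplicates with expansin and with matched buffer at 4.5, 5.5, 6.0 and 6.8. That takes 24 reactions, plus inactivated-enzyme blanks. She should verify pH in larger mock mixtures, because storage buffers shift it.

**3. What should she report?**

At every pH, she should give the difference and ratio of blank-corrected rates, since a low baseline makes small gains look large. Her conclusion will cover these preparations in vitro. Other preparations need their own series, and cooperation in living walls remains unproven.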